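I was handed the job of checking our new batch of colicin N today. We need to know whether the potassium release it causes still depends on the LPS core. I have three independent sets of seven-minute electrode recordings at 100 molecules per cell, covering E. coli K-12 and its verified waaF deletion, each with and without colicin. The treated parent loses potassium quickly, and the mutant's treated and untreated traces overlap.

The first thing I need to establish is what the deleted gene does. Controls for this experiment can mislead when they lack a precursor supplier such as galU, because some receptor may still be made, and a little could be enough for nearly normal efflux. Here the gene is waaF, which encodes the transferase for the second heptose. Without that heptose, the glucose that colicin N needs has nowhere to attach, however much precursor the cell contains. The control has also been run on the electrode at the dose and duration I care about, so I am not relying on a growth result.

I can go ahead with the ordinary comparison. I will zero each trace at addition, subtract the matching untreated drift, and divide the mutant's initial slope by the parent's for each run. If the ratios sit around zero, as the overlapping traces suggest, I will report that this batch causes core-dependent efflux under these conditions. I see no need for more strains or an LPS analysis.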